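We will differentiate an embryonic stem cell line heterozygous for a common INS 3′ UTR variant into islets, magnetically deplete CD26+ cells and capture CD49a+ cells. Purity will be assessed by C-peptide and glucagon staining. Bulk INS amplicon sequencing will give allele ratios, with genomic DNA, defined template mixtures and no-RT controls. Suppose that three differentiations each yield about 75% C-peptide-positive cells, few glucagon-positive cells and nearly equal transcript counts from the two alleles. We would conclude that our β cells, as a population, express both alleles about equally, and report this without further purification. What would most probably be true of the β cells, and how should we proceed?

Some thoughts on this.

My first concern is the quarter of cells that lack C-peptide, since a bulk measurement includes them. But this assay counts INS transcripts, and β cells make those in enormous excess over progenitors, ductal cells or enterochromaffin-like cells. To conceal a real β cell imbalance, the contaminants would need both abundant INS RNA and an opposite allelic bias. Cells making insulin and glucagon together are the likeliest extra source, and the staining says they are scarce.

Could the cells alter the ratio while being handled? Dissociation and sorting can stress them, and stressed β cells degrade insulin mRNA, so a 3′ UTR variant could plausibly affect which transcripts survive. That would tend to create an imbalance, though. Producing equality would require it to cancel an existing bias almost exactly in three differentiations, which seems unlikely. RNA leaking from damaged cells onto their neighbors also matters little, because it comes mostly from the same β cell population.

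On the measurement side, genomic DNA checks copy number and amplification bias, the defined mixtures show whether a real skew would be recovered, and the no-RT samples expose DNA contamination that could pull the ratio toward equality. Individual cells could still favor one allele, and high expressers will count for more, but a claim about the pooled population allows for both.

So I think it very likely that these β cells really do contain about equal amounts of mRNA from the two alleles. Provided the planned controls behave, I would go ahead without further purification and report balanced steady-state expression at the population level under these culture conditions, giving the ratio and purity for each differentiation.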